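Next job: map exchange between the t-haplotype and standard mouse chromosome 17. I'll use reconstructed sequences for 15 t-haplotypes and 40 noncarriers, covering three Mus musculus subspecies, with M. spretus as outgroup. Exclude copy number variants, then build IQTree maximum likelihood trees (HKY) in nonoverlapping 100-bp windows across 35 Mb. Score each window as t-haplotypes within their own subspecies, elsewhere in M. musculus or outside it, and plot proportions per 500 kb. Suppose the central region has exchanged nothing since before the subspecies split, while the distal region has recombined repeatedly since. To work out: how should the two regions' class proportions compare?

Classifying trees by topology works when each alignment contains enough substitutions to resolve the branches and the reference groups form distinct clades. Both conditions are doubtful for 100 bp of house mouse sequence.

Subspecies differ by roughly 0.5–1%, or at most about one site per window between two sequences. Placing an old t lineage outside M. musculus requires a mutation uniting the standard chromosomes to its exclusion, since t-specific mutations only group the t-haplotypes together. If that internal branch represents roughly 0.1–0.3% divergence, only about 10–25% of windows will contain such a mutation. Most others cannot resolve the placement, yet IQ-TREE will still return a bifurcating tree. Pooling 5,000 windows per bin makes the proportions precise without removing these arbitrary assignments.

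The subspecies also share much ancestral polymorphism. Their standard chromosomes often fail to form separate clades, and an isolated t lineage can fall among them without any exchange. Conversely, a tract that really was exchanged often lacks a variant identifying its donor subspecies. If one nested t out of 15 is enough to score a window, false assignments to the own-subspecies class become easier still.

The choice of tree method is a smaller concern. Multiple substitutions are rare at this divergence, so HKY is adequate. Other methods may break ties differently, but they cannot supply missing information.

Expect both regions to show a mixture of classes, with relatively more outside placements centrally and more own-subspecies placements distally. The contrast will be much weaker than the true histories imply, and many central windows, possibly most, will fall within M. musculus despite no exchange. Those proportions cannot be read as fractions of recombined sequence. Collapse unsupported branches, add an unresolved class, and repeat with windows of roughly 5 kb, accepting that short conversion tracts will be missed. A simulation without exchange, scored identically, would provide the baseline.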